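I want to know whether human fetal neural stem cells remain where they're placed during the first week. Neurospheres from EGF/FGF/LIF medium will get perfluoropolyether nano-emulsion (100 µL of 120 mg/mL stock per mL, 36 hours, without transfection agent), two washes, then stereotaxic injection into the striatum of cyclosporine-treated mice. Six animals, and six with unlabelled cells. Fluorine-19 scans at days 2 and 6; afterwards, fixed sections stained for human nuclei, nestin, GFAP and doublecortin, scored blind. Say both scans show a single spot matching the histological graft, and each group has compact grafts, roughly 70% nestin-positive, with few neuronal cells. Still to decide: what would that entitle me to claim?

The spot holds its position, and human nuclear staining confirms that it marks the graft. Could the droplets have changed the cells enough to make them unrepresentative? An effect that mattered here should show as different spread or marker expression in the unlabelled grafts. Scored blind, those are equally compact, with similar nestin and neuronal fractions. Six animals per group could miss a subtle shift, but the unlabelled cells stayed put too.

I can claim that the grafts remained at the injection site through day 6, with no detectable migration, that fluorine imaging located them correctly, and that the cells stayed mostly nestin-positive progenitors, with no evident effect of labelling on early differentiation.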